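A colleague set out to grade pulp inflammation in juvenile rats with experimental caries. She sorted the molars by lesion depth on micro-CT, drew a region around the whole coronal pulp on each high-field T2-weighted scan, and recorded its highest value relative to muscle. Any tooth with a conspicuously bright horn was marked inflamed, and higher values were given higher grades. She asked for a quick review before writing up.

The grading needs to be redone. Applied to sound molars of the same age, this rule would mark nearly all of them inflamed, because their horns are normally bright. Horns under moderate caries look much the same, and peak signal does not reliably climb as unexposed lesions deepen.

She should keep the micro-CT staging, establish the normal outline of brightness in controls, and reread consecutive slices using three categories. Signal limited to the horn is indistinguishable from normal. Signal extending farther through the coronal pulp suggests spreading inflammation. A focal dark zone beside an exposure suggests severe inflammation.

Her large region could hide that last category, since surviving bright pulp would supply the maximum. She should take the maximum from a small region directly beneath the lesion and divide it by the deep masseter maximum in that slice.

The accuracy of these categories has not been established. She should confirm that held-out sound teeth score negative and compare her grades with CD43 and CD68 staining. Any claim about early pulpitis must come from histology.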